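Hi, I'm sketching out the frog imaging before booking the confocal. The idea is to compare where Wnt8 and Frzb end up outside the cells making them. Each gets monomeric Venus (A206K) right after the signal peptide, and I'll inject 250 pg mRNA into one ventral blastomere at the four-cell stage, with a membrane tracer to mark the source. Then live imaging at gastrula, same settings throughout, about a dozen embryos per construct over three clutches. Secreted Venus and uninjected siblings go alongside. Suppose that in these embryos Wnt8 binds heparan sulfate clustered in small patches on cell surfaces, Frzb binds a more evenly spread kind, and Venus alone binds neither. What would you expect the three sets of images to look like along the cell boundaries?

Live confocal imaging mostly shows where a secreted protein is held. Bound molecules accumulate at cell surfaces, while free ones disperse through the narrow gaps and into larger cavities, giving little boundary signal.

Venus is bulky, so I did wonder about it impairing Wnt8 or Frzb. To change these images, though, it would have to block secretion or heparan sulfate binding, and reduced signalling alone wouldn't do that. Placing Venus after the signal peptide is a standard way to preserve secretion, A206K guards against tag-driven clustering, and you're taking the binding as given.

So I'd expect Wnt8 to appear as distinct puncta along cell boundaries, with dim stretches between them, strongest near the tracer-marked source and fading outward. Frzb should give smoother, more continuous outlines, probably extending farther, although range also depends on affinity and turnover. Secreted Venus should show little boundary enrichment, at most a faint haze above the uninjected siblings' autofluorescence, though the producing cells may glow internally.

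A dozen embryos each across three clutches should show that contrast well, so go ahead and book.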